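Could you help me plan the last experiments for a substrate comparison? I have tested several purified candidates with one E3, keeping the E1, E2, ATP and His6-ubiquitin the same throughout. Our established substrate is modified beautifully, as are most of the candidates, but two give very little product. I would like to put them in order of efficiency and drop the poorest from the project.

Keep both until you have tried untagged ubiquitin. A His6 tag can cripple modification of one substrate while your established substrate performs normally.

Run the weak candidates and that control with each ubiquitin side by side, matching concentrations and everything else. Selective recovery of a candidate means your comparison was skewed. Nobody knows how common this is, so check directly.

Build the final order entirely with untagged ubiquitin. Blot for each substrate, quantify its unsaturated, unmodified band U, and compare initial ligase-dependent slopes of 1 − U(t)/U(0).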